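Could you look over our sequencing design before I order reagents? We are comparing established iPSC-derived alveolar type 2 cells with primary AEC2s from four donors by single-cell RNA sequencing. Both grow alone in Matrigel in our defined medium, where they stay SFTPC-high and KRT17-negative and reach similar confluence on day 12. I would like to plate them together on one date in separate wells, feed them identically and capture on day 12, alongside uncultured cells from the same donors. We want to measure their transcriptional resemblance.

Go ahead with identical conditions and a shared day 12 capture. Matching causes trouble when primary cells require MRC5 fibroblasts, which make iPSC-derived cells lose SFTPC and push some toward a KRT17-positive transitional state. Your populations both keep their identity without feeders in one medium, so that cause is absent. They also reach confluence together, leaving no reason to stagger plating. Sort live cells without an SFTPC reporter gate, process the uncultured reference alongside them, and compare samples by Pearson correlation over about 3,000 variable genes.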